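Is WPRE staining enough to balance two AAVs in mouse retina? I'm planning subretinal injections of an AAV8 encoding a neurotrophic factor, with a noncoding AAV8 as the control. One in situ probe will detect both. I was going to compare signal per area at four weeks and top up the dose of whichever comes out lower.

WPRE signal arises after genomes arrive and are transcribed, so it reflects RNA production and survival as well as delivery. In rat midbrain, a null scAAV5-CBh stains less than its α-synuclein partner even at 1.5 times the dose, without a settled explanation. Your retinal pair may or may not behave similarly.

To find out, match titers by droplet digital PCR, inspect retinal spread, and compare signal with tissue vector DNA in a few eyes. If both measures match, use density. If control DNA is low, examine the lot and injections. If only staining is low, don't top up.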